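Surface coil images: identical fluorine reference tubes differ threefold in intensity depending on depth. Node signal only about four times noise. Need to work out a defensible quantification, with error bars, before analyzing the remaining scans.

I should correct for coil sensitivity first, since falloff with depth readily explains threefold. I'll image a uniform fluorine phantom with matching sequence, power and loading, register it to each scan, and divide by the smoothed profile. The corrected tubes should agree within about 10%. Failing that, I need a reference at node depth.

At four times noise, magnitude bias matters, so before that division I'll apply a Rician correction, estimating sigma as background standard deviation divided by 0.655 for a single channel. I'll draw regions on the proton images and scale summed signal to the reference, allowing for relaxation differences.

For 95% intervals, I'll propagate noise, registration shifts and reference uncertainty by Monte Carlo. Nodes below a preset detection threshold get reported as upper limits.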